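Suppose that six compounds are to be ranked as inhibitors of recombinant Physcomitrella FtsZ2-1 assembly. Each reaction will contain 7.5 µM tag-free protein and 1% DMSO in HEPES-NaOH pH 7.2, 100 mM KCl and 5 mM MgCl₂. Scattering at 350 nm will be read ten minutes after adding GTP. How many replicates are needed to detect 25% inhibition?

A replicate count depends on the size and variability of the uninhibited signal, and here that signal is to be measured in a buffer customary for the protein's family. Solubility can differ sharply between relatives. When a protein clumps in an inherited recipe, an optical assay still returns numbers, and repetition merely makes the wrong quantity more precise.

In this design, aggregated FtsZ2-1 would contribute scattering whether or not a compound blocked filament formation. A real inhibitor could therefore look weak or inactive, however many replicates were run.

Physcomitrella FtsZ2-1, like FtsZ1-2, aggregates at neutral pH and at raised KCl, and sodium inhibits its activity. The reason is unknown. Purify it in glycine buffer at pH 9.5 from lysis onward, and assay at 25 °C in 37.5 mM glycine adjusted to pH 10 with KOH, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Check that the compounds tolerate this pH. Then run a pilot containing the DMSO, with and without 5 mM GTP, and calculate the replicate number from the mean and standard deviation of the GTP-dependent increase.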